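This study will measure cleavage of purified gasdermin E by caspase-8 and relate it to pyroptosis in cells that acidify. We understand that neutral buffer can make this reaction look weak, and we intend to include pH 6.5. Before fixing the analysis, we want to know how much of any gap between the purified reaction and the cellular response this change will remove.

We expect markedly more cleavage at pH 6.5, but will assume no particular share of the gap is closed. Better cutting likely contributes in acidified cells, although acidity also promotes upstream caspase-8 activation, which could count for more.

The primary comparison will be the fraction cleaved at pH 6.5 versus pH 7.4, at matched doses and times on one gel, with enzyme-free, inhibitor and D270A controls. Separate caspase-8 and caspase-3 depletions will test cellular dependence. We will report both fractions with their pH and interpret their difference as applying to the cleavage step alone.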